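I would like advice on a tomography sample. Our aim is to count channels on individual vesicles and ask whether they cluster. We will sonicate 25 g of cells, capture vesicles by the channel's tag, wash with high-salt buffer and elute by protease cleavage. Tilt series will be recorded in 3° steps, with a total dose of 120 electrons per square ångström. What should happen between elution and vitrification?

Reply: You need to recognise molecules singly, in a liquid that has been selected only for what sticks to a resin and comes off again. Such liquids usually hold more than the target. Small components spread through a specimen can veil it, and when objects are counted one at a time there is no averaging to recover them.

For you, the veil would probably be protease, carried-over protein and bits of membrane. Missed channels would lower the counts, and could make real clusters look like scattered individuals. That is a suspicion for tomography, since the limited evidence comes from single-particle imaging.

In that setting, cell-derived vesicles can look poor after capture and extensive washing, and much better in contrast and spread after gel filtration. The vesicles aren't fractionated. They bypass the pores, while the smaller material that probably causes the trouble wanders through them. A centrifugal filter is an unreliable replacement, as it retains everything above its cutoff.

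I would concentrate to 0.5 ml, pellet aggregates for 2 minutes at 10,000g, and run the supernatant on a Superose 6 Increase 10/300 in your elution buffer. Freeze the void peak, generally 8.5–9 ml, as soon as it is down to about 30 µl. Before the full collection, record a few tomograms of pre-column and void material, matched for vesicle concentration and ice thickness, to see whether channels are easier to identify.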